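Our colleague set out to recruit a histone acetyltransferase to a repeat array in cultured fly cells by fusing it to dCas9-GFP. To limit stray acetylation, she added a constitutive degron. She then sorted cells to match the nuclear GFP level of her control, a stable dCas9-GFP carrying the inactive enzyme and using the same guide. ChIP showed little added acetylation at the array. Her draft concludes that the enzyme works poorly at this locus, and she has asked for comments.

Rebuild the active fusion without the degron, and limit stray activity with a weak promoter before drawing that conclusion. Matching nuclear GFP roughly matches the available protein, but it does not show that equal amounts sit on the array.

At a well-matched target, dCas9 can remain bound for a long time. Degrading it there provides a second way to empty the site, raising apparent Kd by 1 + kdeg/koff, where kdeg is the degradation rate constant and koff the dissociation rate constant. Slowly dissociating proteins suffer most. The weak acetylation could simply mean that little enzyme was present at the locus.

Image each fusion over a range of expression levels with identical settings, and plot array intensity against surrounding nuclear fluorescence separately for each. Repeat the ChIP with stable active and inactive fusions at the lowest expression near their plateaus.

Losses of tenfold or more are possible with LacI in yeast, but that size may not transfer to dCas9, and a degron can also interfere directly. Measure the ratio at matched background instead of inferring it from half-life.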